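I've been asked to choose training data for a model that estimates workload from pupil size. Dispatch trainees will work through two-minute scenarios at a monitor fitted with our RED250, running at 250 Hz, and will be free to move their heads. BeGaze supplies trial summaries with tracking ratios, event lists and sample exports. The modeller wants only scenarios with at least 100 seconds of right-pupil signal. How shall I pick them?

The quick route would be to accept every ratio above about 84%. But then I'd be borrowing someone else's definition of missing. When a tally writes off some absences as harmless, and nothing caps their length, a prolonged failure can be written off with them. The tally then errs on the flattering side.

What gets written off here is blinking. SMI leaves blink-labelled time out of its losses, and apparently sets no longest possible blink. A trainee could slump partly out of view for forty seconds and still earn a ratio in the high nineties. I'd hand over 80 seconds as though it were nearly 120, and the model might learn from whatever filled the hole. Raising the cutoff wouldn't guarantee anything.

I'll select from the sample exports instead. Before any smoothing or filling, I'll count right-eye samples that have a diameter above zero and aren't marked as blinks. At 250 Hz, 100 seconds means 25,000 of them. I'll also find each scenario's longest blink and provisionally drop anything over five seconds, since real ones take a few hundred milliseconds. After cutting 100 ms either side of each blink I'll count again, and send the modeller measured seconds, usable seconds and the number of scenarios excluded by each rule.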